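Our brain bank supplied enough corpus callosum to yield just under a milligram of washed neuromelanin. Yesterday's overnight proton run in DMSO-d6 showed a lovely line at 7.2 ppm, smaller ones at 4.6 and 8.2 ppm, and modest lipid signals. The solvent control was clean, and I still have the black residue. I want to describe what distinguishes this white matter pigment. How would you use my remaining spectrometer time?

Only about a twentieth of washed neuromelanin dissolves in DMSO, so small amounts of loosely held material can rival the pigment in a first extract. Your control never touched the residue and cannot rule that out.

Spend most of your time on three further extracts of that residue. Each needs 0.7 mL of fresh DMSO-d6, 48 hours of very slow stirring without sonication, and centrifugation. Record the clear supernatants under matching conditions, allowing roughly 8,000 water-suppressed scans at 400 MHz. I expect your 7.2 and 4.6 ppm lines to disappear, so leave them unassigned for now.

Next, book a water-suppressed DOSY run, with initial settings of 200 ms for diffusion, 2 ms gradients and 32 gradient levels. Be wary of anything moving faster than dolichol's 5.1 ppm signal, particularly that 8.2 ppm line. Use COSY and HSQC to assign what survives.

Dolichol may not dominate in corpus callosum, and the solubility figure comes from a single region. Let your own series show which lipids persist and how many scans you need.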